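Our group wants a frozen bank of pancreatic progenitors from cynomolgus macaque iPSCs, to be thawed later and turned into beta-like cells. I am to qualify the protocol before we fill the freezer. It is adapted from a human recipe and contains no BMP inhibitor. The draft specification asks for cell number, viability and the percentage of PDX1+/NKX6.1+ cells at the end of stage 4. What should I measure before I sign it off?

The bank is only useful if its cells can become endocrine, and the draft never tests that. In at least one human protocol without BMP inhibition, plentiful PDX1+/NKX6.1+ progenitors express the intestinal marker CDX2 and give very few C-peptide+ cells, even under an induction that works on other progenitors. That is close enough to our macaque recipe that I will build the check into the pilot.

First, I will set up sister wells, so that staining and induction describe the same batch. At the end of stage 4, I will co-stain one for PDX1, NKX6.1 and CDX2, using antibodies that recognize the macaque proteins and definitive endoderm as a negative control.

Next, I will divide triple-positive cells by all PDX1+/NKX6.1+ cells. Total CDX2 could make me reject a good batch, since productive cultures can contain CDX2+ cells that are mostly NKX6.1-negative.

No cutoff is established for that fraction, so the induction matters most. I will score NEUROD1 and NKX2.2 in one well after three days of our own induction, and take another to the end to count C-peptide+/NKX6.1+ cells.

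If co-expression is high and induction poor, I will repeat the pilot with 50 ng/mL Noggin throughout stages 2–4, from the end of definitive endoderm to progenitors. In the affected human protocol, this preserves PDX1/NKX6.1, lowers CDX2 and raises yield, although I should not expect a full rescue. I will run the original alongside, because stage 2 Noggin reduces progenitor formation in some combinations of line and protocol.

I will not accept a fall in CDX2 as success. In that same human protocol, 100 nM LDN193189 during stage 2 alone lowers CDX2 without improving endocrine output. If our induction is poor despite low co-expression, I will start by reviewing the induction recipe.

If the original already gives enough C-peptide+/NKX6.1+ cells, I will bank from it whatever CDX2 shows. Otherwise, I will sign off only a revised version that reaches the yield we need.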